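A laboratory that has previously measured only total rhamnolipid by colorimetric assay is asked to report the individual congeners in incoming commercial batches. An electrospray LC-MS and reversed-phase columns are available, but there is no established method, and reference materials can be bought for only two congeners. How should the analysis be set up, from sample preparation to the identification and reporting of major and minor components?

Use C18 LC-MS in negative mode, quantifying the two congeners with standards and reporting the others as estimates.

1. Buy Rha-C10-C10 and Rha-Rha-C10-C10 of stated purity if available, as these usually dominate.
2. Dissolve each homogenised batch in triplicate at 1 mg/mL in methanol and centrifuge. Dilute in 50% methanol to about 5 µg/mL for major components and 50 µg/mL for minor ones.
3. Start with a 100 × 2.1 mm column at 40 °C, 0.3 mL/min and 2 µL injections. Run 30 to 95% acetonitrile over 20 minutes with 5 mM ammonium acetate, then wash and re-equilibrate.
4. Scan m/z 150 to 1000. The two standards give deprotonated ions at 503.3 and 649.4.
5. Assign other congeners as putative by mass, retention and fragmentation. Require a separate chromatographic peak, since source fragments and clusters can mimic minor components. Real di normally elutes before its mono. It can lose rhamnose in the source, and in positive mode mono can apparently gain one, so inject each standard alone to see which extra ions it gives. Report unresolved chain-order isomers together.
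6. Calibrate over roughly 0.05 to 10 µg/mL, checking linearity, blanks and spike recovery. Include a retained batch in every run.
7. Report weight percent, identification confidence and quantification limits, estimating other mono and di congeners against the corresponding standard.

If minor components need tighter figures, add charged aerosol detection for its more uniform response. Expect totals to differ from the colorimetric assay, which also responds to other sugars.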